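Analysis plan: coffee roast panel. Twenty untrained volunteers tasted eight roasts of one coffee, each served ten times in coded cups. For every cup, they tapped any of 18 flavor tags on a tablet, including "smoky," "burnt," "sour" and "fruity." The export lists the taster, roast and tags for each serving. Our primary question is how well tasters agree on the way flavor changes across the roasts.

We will compute distances between roasts within each taster's own tags, then correlate those distances between tasters. Correlating tags directly could badly understate agreement, because one taster may move from "sour" to "burnt" just where another moves from "fruity" to "smoky." Subtracting tag averages would leave those changes in separate columns.

For each taster, we will tabulate selection proportions by roast and tag, run centered, unstandardized principal component analysis, and retain components covering 95% of the variance. Euclidean distances between roast scores give 28 unique values, excluding the diagonal. The primary outcome is Pearson's r between these lists, averaged over all pairs of tasters. The direct tag correlation will accompany it as an index of shared vocabulary.

We will jackknife tasters for a confidence interval and shuffle each taster's roast labels to estimate chance. Because a sharp light versus dark split could produce high agreement alone, we will repeat the calculation within clusters. Our conclusions will concern which roasts taste relatively alike, since matching distances cannot establish identical flavor experiences.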